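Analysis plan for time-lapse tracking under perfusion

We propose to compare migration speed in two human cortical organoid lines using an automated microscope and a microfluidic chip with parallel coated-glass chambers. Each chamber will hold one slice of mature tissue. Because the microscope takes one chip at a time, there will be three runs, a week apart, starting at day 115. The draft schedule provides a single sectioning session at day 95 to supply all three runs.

The single session will be replaced by one on each loading day. Under the draft schedule, slices would float for about three to five weeks, and slices held that way for even days fail to attach to coated glass in a chip. Freshly cut slices attach and release migrating cells, which is what the tracking requires.

1. Organoids from both lines will be assigned to runs in advance and cultured whole until their run begins. Both lines will appear in every run, so that line is not confounded with age.

2. Each chip will be coated, and the microscope confirmed as available, before any tissue is cut. If a run is postponed, its organoids will stay intact.

3. On loading day, we will cut 200–250 µm slices, allow 1–3 hours of incubator recovery, and plate them. This is a working routine whose upper time limit has not been measured, so a small overrun will be logged without excluding the slice.

4. Central necrosis will be recorded and tolerated. It is common at these ages, but the dead core of cortical tissue tends to drop out at cutting or within days. The remaining rings attach and sprout, and will be included.

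5. Attachment will be counted after the day-two medium change, and outgrowth inspected on day four. If both lines fail to attach, we will review coating, handling and tissue health and repeat the run.

6. Speed will be calculated as path length divided by tracking time, for cells leaving the outer edge of attached slices. A detached slice provides no speed measurement and will not be entered as zero. Attachment will be reported separately for each line.

7. Speeds will be averaged within each organoid, and the lines compared with run included as a blocking factor.

We will book three vibratome sessions, each on the morning that its chip is loaded.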